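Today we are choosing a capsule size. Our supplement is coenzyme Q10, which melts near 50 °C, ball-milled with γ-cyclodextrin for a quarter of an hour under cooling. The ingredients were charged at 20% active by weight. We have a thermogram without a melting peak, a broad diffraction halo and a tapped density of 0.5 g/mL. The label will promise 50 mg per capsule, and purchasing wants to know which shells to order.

Assay the powder for intact coenzyme Q10 before you order anything. Extract several fresh portions, run them by HPLC beside an unmilled blend, and divide the intact mass found by the powder mass. Fill weight is 50 mg divided by that fraction, and fill volume is weight divided by density.

Why not just use 20%? Cooling controls the jar's overall temperature, but each collision still produces local heat and shear. A low-melting, sensitive compound may partly decompose, and the resulting powder can lose its melting peak and reflections just as a good complex does.

The recipe suggests 250 mg, or 0.50 mL. Suppose the true loading were 14%. You would need about 360 mg, or 0.71 mL, which means a larger shell. This compound might also survive well, and only your assay will tell you.

If content is low, extend the extraction and analyze rinses of the jar and balls. If much is still missing, compare spray-dried and freeze-dried batches by recovery, because a bigger capsule would also carry more of any breakdown products.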